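Normal thresholds do not establish recovery after sham spinal nerve ligation

Two weeks after sham spinal nerve ligation, in which the L6 transverse process is removed and the L5 and L6 nerves are exposed, at least some young male Wistar rats score higher than naive rats for mechanical hyperalgesia in the operated-side paw. Their average gain over baseline in responses to above-threshold forces, with decreases counted as zero, is roughly two to three times that of naive rats. Yet withdrawal threshold and weight bearing show no detectable difference. Relying on those two usual readouts risks treating hyperalgesic controls as pain-free. Results differ between labs, so check your own rats.

The likely explanation is local hypersensitivity left by the operation, although visible scars can bias scoring. Bone removal is a possible but unproven cause; irritation from isolating the nerves is another.

The excess is not detectable in the opposite paw or at four weeks, though that does not prove full recovery. With other sham operations, strains, ages or females, allow for it until you have checked.

By default, treat shams as surgical controls and test age-matched naive rats on the same schedule.

The following recipe is workable, though not known to be better than other von Frey protocols, and it requires repeated painful stimuli. Apply filaments from 0.008 to 100 g to the sole of the hind paw in ascending order, five times each and at least 5 s apart. Score 0 for no response, 1 for slight leg muscle contraction without movement, 2 for withdrawal, 3 for moving the body away, and 4 for licking or biting the paw. Plot each filament's mean score against force. Measure the area under the curve above both the preoperative threshold force and a score of 1.2, then subtract the baseline area. The recipe sets negative changes to zero, which inflates even naive means, so keep the signed values for your check.

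To check, run this series at baseline and endpoint, scoring coded videos with the rats' backs hidden. Use naive test-retest variability to decide what excess would matter. If ligated rats score high and the confidence interval for the sham-minus-naive difference lies wholly below that excess, treat your shams as recovered on this measure. Otherwise, whether shams score higher or the result is inconclusive, keep both control groups and do not claim recovery.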